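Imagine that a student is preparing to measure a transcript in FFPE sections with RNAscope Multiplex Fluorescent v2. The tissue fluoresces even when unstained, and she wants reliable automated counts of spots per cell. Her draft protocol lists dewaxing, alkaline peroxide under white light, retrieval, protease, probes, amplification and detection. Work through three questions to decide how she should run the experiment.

**1. How do the spots arise, and what does her draft do to them?**

Probes bind the target RNA, and AMP1–3 build a scaffold on the probes. HRP then deposits fluorescent tyramide at each site. The camera records these spots along with the tissue's autofluorescence, which can hide or imitate them.

Her draft bleaches that background before any reagent could be harmed. Yet bleaching ahead of the probes worsens staining, judging from anecdote rather than systematic testing. Alkaline breakdown of RNA, oxidation and cumulative overprocessing are all candidate explanations, and none is proven.

**2. What should she do instead?**

She should postpone the bleach until hybridization and all three amplification steps are finished. Following a short rinse in PBS, she places the slides flat in a clear dish holding 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. The dish sits on a white lightbox for 30 minutes. She then rinses thoroughly, using sterile deionized water and wash buffer, and applies the channel-specific HRP reagents and fluorophores. The dyes come last because the bath can destroy them.

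**3. Is the new order certain to work?**

No. It delivers countable spots in 5 μm FFPE human kidney tumor sections with automated staining, but even there the amount of signal lost has not been pinned down. Other tissues, manual runs and rare transcripts may behave differently.

She can find out by staining adjacent sections for POLR2A, the positive control, and dapB, the negative control. One set is bleached after AMP3 and another is left alone, and both are imaged and analyzed identically. Subtracting dapB from POLR2A spots per cell corrects each set for autofluorescent specks. If bleaching lowers that figure, she should first shorten it without moving it, then test again.

If the unbleached spots prove clear, she should drop the bleach. Otherwise, she should perform it between AMP3 and HRP, for a time that cuts background, retains POLR2A counts and leaves dapB clean.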